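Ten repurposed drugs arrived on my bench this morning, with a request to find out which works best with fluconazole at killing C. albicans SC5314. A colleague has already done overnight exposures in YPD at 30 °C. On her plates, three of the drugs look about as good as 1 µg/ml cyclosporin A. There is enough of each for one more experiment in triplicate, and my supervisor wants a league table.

Build the table on what is still alive at 72 h. That has to be my priority with the remaining material, because matching cyclosporin overnight leaves the main question open. Its survivors can be proliferating two days later, whereas a partner such as brefeldin A can look the same early and hold counts around the detection limit. I'll retest all ten, since a slow starter could finish well.

I need 10⁵ CFU/ml at the outset, untreated and single-agent tubes, and samples at 0, 24, 48 and 72 h. No tube gets discarded for looking clean. Washed cells go onto plain YPD agar, with 100 µl undiluted and a full dilution range on the last day so that regrowth remains countable.

The score is the log₁₀ count at zero minus the log₁₀ count at 72 h. Overnight kill and rebound from the lowest count get their own columns. Blank plates mean a tie below 10 CFU/ml, with survivors still possible.

The cyclosporin and brefeldin contrast isn't widely established, so I'll run both and check it here.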